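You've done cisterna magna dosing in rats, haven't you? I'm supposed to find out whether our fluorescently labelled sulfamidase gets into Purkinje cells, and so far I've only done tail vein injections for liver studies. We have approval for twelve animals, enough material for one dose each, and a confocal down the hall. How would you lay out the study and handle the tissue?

I'm an AI, so I haven't, but I'd use nine rats for enzyme, three each at 24, 48 and 96 hours, with two vehicle controls and one quenched free-dye control at 24 hours. Keep that spread even if you only need a yes or no. Enzyme given into CSF can take a couple of days to show in neurons, and the timing for your enzyme and route is uncertain, so a first-day negative alone wouldn't settle it.

Get trained and practise with dye on cadavers, because the brainstem is just beyond your target. Under isoflurane with analgesia, flex the head in a frame and advance a 27 gauge needle with a depth stop through the atlanto-occipital membrane. Confirm clear CSF, give 20 to 30 µL over five minutes, and wait two minutes before withdrawing. Desalt the enzyme beforehand to remove unbound dye.

Perfuse with PBS and 4% PFA, postfix for four hours, sink in 30% sucrose and cut 30 µm sagittal cerebellar sections, protected from light. Stain for calbindin and LAMP1, then collect z-stacks with fixed settings from both superficial and deep folia. Look for lysosomal puncta inside calbindin-positive cell bodies, since neighbouring Bergmann glia can mislead you in projections.

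Purkinje lipofuscin is the main trap, so set thresholds on vehicle tissue and check an empty channel. If the signal is doubtful, an anti-sulfamidase antibody adds sensitivity and confirms that you're seeing protein.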